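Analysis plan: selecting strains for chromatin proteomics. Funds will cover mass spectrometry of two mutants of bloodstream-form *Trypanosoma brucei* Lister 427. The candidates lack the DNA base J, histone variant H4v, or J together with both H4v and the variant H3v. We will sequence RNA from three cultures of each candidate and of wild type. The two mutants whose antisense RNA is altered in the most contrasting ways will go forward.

Antisense counts come from whichever RNA survives library preparation, usually poly(A) selection or rRNA depletion. In these Lister 427 cells, J loss yields peaks near termination sites only after selection, and H4v loss yields a near doubling across units only after depletion. The triple mutant rises broadly in both, but only selection clearly distinguishes it from the H4v knockout. Either preparation alone would therefore distort our choice.

Each DNase-treated sample will supply both stranded library types. Antisense will be counted in 5 kb windows at 1 kb steps and scaled to reads per million mapped reads. Within each type, we will divide mutant by wild type, plot against unit boundaries, and score peaks and broad increases separately.

A collaborator asks, "Do we actually know why the libraries disagree?"

The cause isn't settled. Selection probably captures a small antisense pool that responds differently from the remainder, though kit effects such as wrong-strand reads could contribute. Under either explanation one preparation misses changes, so we will allocate the proteomics using both profiles.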